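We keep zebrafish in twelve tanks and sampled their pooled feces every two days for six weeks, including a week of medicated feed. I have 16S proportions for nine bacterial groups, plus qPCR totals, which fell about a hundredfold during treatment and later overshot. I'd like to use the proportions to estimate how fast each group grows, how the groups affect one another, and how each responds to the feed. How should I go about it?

Divide your totals by their overall mean and compute the variance before interpreting any coefficient. If it is near or above 1, leave the growth rates uninterpreted. They can lose all agreement with estimates from absolute abundances, while interactions hold up fairly well and treatment effects hold up best.

The Lotka-Volterra model for proportions p, scaled load N, feed indicator u and reference group D is:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting proportions alone sets N to 1. You might expect that to harm mainly the interactions A, yet growth g suffers most, possibly because the intercept absorbs the missing load effect.

1. Smooth your nine proportions as (p + 0.001)/1.009, and multiply by scaled load to get abundances.
2. Among groups that are always present, take the one with the lowest variance of Δlog p/Δt as reference.
3. Regress daily rates of log-ratio change on the preceding proportions and feed indicator. Separately, regress daily rates of log-abundance change on the preceding abundances and feed indicator.
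4. Use ridge for both, since elastic net may drop different terms from each. Tune separate penalties for g, A and B by holding out whole tanks.
5. Subtract the reference's parameters from the absolute fit, then correlate the fits separately for growth, interactions and feed effects.
6. Compare held-out forecasts with a prediction of no change. Good forecasts can coexist with unreliable growth rates.

Report feed effects after subtracting the coefficient of the group steadiest during medication. They remain differences, so weak effects may have misleading signs. The model also cannot describe true extinction or colonization.

This guidance rests on limited mouse data, and variances far above 1 are untested, so step 5 is your check for fish. Even close agreement does not prove the biology.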